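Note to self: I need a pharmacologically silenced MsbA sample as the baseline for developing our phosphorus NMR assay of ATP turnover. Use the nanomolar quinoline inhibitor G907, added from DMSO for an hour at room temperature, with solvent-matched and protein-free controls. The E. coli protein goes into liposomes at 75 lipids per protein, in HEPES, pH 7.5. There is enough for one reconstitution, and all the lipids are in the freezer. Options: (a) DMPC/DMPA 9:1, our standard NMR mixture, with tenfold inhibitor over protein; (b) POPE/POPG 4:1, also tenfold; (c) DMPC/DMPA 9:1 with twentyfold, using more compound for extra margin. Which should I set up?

A flat ATP signal would be the hoped-for result, though dead or poorly incorporated MsbA would give it too. The solvent-matched sample covers that, since it comes from the same reconstitution and must show turnover. The protein-free sample accounts for spontaneous hydrolysis. Successful silencing would therefore be interpretable with any of the three options.

Continued turnover would be harder to explain, and there is no protein for a second attempt. Too little compound is one candidate, but at NMR protein concentrations a tenfold excess should be far above a nanomolar dissociation constant, even with partitioning into lipid. An hour should also be reasonable for a small hydrophobic molecule to equilibrate in a fluid bilayer. The more serious possibility is that the nanomolar potency does not carry over to the chosen membrane. G907 binds a pocket within the transmembrane region and traps an inward-facing state, so both its access and its affinity may depend on the surrounding lipid.

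DMPC/DMPA has short, saturated chains, which make a thinner fluid bilayer than MsbA normally occupies. DMPC also melts near 24 °C, and DMPA raises that transition, so the room-temperature incubation would probably take place in a partly or largely gel-phase membrane. Either feature could leave active protein poorly inhibited. This is a risk rather than a certainty, but the mixture's value for NMR says nothing about drug binding. Doubling the dose would not reliably fix an altered or inaccessible pocket, and it would mean more than one inhibitor per four lipids, inviting precipitation or bilayer disruption. POPE/POPG is much closer to the E. coli inner membrane in headgroups and thickness, and melts somewhat lower. Its broad phosphorus signal should not prevent following the sharp nucleotide and phosphate lines, and it is already in the freezer.

Set up (b), POPE/POPG 4:1 with tenfold G907, and split the reconstitution between inhibitor and solvent as planned. Because this mixture can also begin to order in a cool room, hold it at about 25 °C or slightly above for the hour.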